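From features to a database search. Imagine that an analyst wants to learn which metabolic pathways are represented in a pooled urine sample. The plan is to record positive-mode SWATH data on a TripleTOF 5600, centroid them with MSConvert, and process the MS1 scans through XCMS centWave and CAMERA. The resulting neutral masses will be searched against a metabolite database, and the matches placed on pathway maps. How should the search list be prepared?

A pathway can look empty merely because its metabolites never received masses. In these data, centWave's default prefilter deletes most of the adducts and fragments on which CAMERA relies. Most [M+H]+ peaks remain, concealing the fact that half or more of detected compounds will miss the search.

Switch the filter off with `prefilter = c(0, 0)`, then lower the peak-shape correlation cutoff in `groupCorr`. Confirm that known urinary metabolites keep their companion ions and yield correct masses. Because the effect on false discoveries is unresolved, search this fuller list and verify the matches before mapping them.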